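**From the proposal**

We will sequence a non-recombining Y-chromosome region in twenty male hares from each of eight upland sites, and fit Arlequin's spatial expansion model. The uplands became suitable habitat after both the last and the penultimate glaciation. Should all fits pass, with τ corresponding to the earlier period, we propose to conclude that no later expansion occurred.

**Reviewer's comment**

This infers that something is absent from a model that has no place for it. Where the number of components is dictated, the remaining estimates accommodate the shortfall, and can look perfectly respectable. Brain imagers who split resting activity into too few networks get extra connections, probably because separate signals are forced to share a component.

Here one τ must speak for possibly two expansions. In mitochondrial data with two nonzero peaks of pairwise differences, it tends to track only the dominant peak, and the test can still pass. I suspect the same for the Y chromosome. A dominant older peak would then conceal the very event being denied.

The applicants should overlay observed and fitted distributions site by site, looking for an ignored younger peak. They should also pool connected sites, since individual sites can lose a peak by chance. Before interpreting τ, they should compare their data with 1,000 simulations each of single and successive expansions, matched to their sample sizes.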